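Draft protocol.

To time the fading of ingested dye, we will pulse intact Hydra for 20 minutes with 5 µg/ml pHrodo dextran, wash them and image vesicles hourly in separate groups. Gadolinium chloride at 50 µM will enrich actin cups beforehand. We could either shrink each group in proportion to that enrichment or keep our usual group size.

Comments. Smaller groups would treat a process begun as a process completed, which inflates expectations whenever failure can come later. Bacteria with damaging gene edits similarly look viable at first and then disappear, probably once spare enzyme no longer suffices. Here cups are the early promise, and trusting them could leave every time point short of vesicles.

This dose markedly increases cups, but filled vesicles show no detectable gain, on limited evidence and for unresolved reasons. Keep the usual size.

1. Divide the vesicles needed per time point by the untreated yield per animal.
2. Pulse treated and control animals together, wash, relax in 2% urethane and image immediately.
3. Shrink groups only if vesicle counts rise across at least three independent preparations.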